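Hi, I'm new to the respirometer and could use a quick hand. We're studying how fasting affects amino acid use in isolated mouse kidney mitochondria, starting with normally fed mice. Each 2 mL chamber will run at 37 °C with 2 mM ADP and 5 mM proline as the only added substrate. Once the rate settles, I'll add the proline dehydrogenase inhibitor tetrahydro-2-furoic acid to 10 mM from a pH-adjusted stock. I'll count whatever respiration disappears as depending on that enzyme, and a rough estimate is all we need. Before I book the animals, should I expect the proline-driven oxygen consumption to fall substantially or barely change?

First consider where the oxygen consumption comes from. Proline dehydrogenase oxidises proline and passes electrons to ubiquinone in the respiratory chain. Its product is converted to glutamate, generating NADH, and the glutamate can be oxidised further. All of those steps depend on the first, so inhibiting it also cuts off the later supply of electrons.

There must be a reasonable rate to inhibit, of course. Kidney is among the tissues richest in this enzyme, and mice do not need to fast to express it. Your 5 mM proline and 2 mM ADP should support measurable respiration. Leaving out malate may limit downstream oxidation, but the first two oxidation steps do not require it.

Next, the inhibitor competes with proline, so we should check whether the substrate could overwhelm it. As an illustration, take a Michaelis constant of 3 mM for proline and an inhibition constant of 1 mM. Your concentrations would then reduce enzyme activity by about 80 percent, or about 65 percent if only half of a racemic preparation were active. Those constants are approximate, but the conclusion survives moderate changes in them. The compound must also enter the mitochondria, which is reasonable to expect for a small proline analogue supplied at 10 mM.

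Could the drop mislead you? Adding acid could slow respiration by itself, but your stock is pH-adjusted. Endogenous fuels contribute some oxygen consumption, but they tend to run down while the rate settles with ADP. Incomplete inhibition will make your estimate somewhat low, which is acceptable for the rough figure you need.

Expect the proline-driven oxygen consumption to fall substantially, probably by more than half, though not to zero. I am fairly confident of a clear drop and less sure of its exact size. Go ahead and book the animals with the protocol as planned.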